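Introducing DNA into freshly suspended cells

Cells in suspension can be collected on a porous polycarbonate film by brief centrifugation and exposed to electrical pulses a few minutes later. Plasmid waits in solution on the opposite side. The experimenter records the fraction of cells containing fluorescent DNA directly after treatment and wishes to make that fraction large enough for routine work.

Select the surface before adjusting pulses. Centrifugation brings cells into contact with the film, but efficient transfer probably also requires them to adhere and seal quickly. Coat the film with about 12 nm of alumina by atomic layer deposition at 90 °C. For INS-1 cells, this greatly improves delivery, whereas bare, PVP-coated and even fibronectin-coated polycarbonate admit little plasmid. Evidence is confined to that line and is slight for fibronectin, which can suit longer culture. Therefore, compare immediate uptake on candidate surfaces at the intended spin-to-pulse interval, using alumina as the positive control.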